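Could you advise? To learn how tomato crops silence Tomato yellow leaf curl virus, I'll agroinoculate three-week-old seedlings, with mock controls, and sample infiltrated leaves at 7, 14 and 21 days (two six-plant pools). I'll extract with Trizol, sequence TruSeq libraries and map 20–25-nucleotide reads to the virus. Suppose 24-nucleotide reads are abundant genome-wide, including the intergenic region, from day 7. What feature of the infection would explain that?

Start with where these RNAs could originate. In an infected nucleus, viral circles are transcribed in both directions, and the resulting double-stranded RNA is diced mainly into 21- and 22-nucleotide species over the coding regions. DCL3 also produces 24-nucleotide RNAs associated with DNA methylation, so it is tempting to read intergenic 24-mers as transcriptional silencing of the viral minichromosome.

Your infiltrated leaves, however, contain a second source of the same sequence. Agrobacterium delivers many T-DNA copies carrying the whole viral genome, including the intergenic region, usually as a partial or full tandem repeat. Infiltrated T-DNA readily triggers small RNAs, including abundant 24-mers, without any viral replication, and read-through or aberrant transcription can cover regions that the virus barely transcribes. This source could well dominate, because T-DNA reaches mesophyll cells throughout the patch, whereas the spreading virus is largely confined to phloem. It would matter far less in distant leaves.

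Trizol recovers both populations, TruSeq ligates both, and mapping assigns both to the virus. Reads from flanking T-DNA, which would expose the second source, are discarded as unmapped. Mock plants lack viral sequence, so they will look clean either way. Ligation bias can distort individual peaks, but is unlikely to create a genome-wide 24-nucleotide population.

The pattern therefore need not reflect any feature of the infection. Its likeliest explanation, especially at day 7, is local silencing of the delivered construct, with an unknown contribution from replicating virus. Map your reads to the entire binary plasmid, looking for similar 24-mers over non-viral T-DNA and its junctions, and include a replication-defective construct as a control. To learn what crops do, sample newly emerged systemic leaves, ideally alongside whitefly-inoculated plants. There I would expect mostly 21- and 22-mers, with a smaller 24-nucleotide share that is relatively enriched in the intergenic region.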